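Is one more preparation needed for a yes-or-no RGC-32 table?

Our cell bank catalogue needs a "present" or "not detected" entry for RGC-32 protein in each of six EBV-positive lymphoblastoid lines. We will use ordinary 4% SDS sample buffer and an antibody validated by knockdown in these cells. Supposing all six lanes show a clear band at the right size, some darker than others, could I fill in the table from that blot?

The entry that a rushed RGC-32 blot can get wrong is "not detected". In EBV-positive B cell lines, lysis in ordinary 4% SDS buffer can leave a lane blank although the cells contain a little of the protein, as happens in latency I. Including 300 mM NaCl in the sample buffer reveals that faint band and strengthens existing ones. That matters when you are about to call a line negative, or need enough signal to follow the protein as it is degraded.

In the case you describe, every lane already has a band, the knockdown validation tells you what it is, and the catalogue asks only whether the protein is there. A darker band would earn exactly the same entry, so making fresh lysates with salt could not change your table. The differences in intensity don't affect it either, since you aren't reporting amounts.

Keep your ordinary buffer and, given that blot, enter "present" for all six lines.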